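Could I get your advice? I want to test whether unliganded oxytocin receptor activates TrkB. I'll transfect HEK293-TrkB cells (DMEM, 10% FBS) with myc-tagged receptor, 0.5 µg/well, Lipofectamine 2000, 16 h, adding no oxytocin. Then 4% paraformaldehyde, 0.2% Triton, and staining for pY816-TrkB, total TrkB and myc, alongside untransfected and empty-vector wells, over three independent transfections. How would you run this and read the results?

Calling a receptor unliganded because you added no agonist assumes that neither the cells nor the medium supplies one. Mature oxytocin requires precursor expression, cleavage and amidation, normally in specialised secretory cells. HEK293 cells have some neuronal traits but lack a developed regulated secretory pathway, and are unlikely to approach the roughly nanomolar levels needed for substantial receptor occupancy. Serum diluted tenfold should contribute only picomolar amounts at most. I wouldn't expect hidden ligand to explain a clear signal.

Phospho-Trk staining is most straightforward when a ligand switches on an otherwise quiet kinase. Overexpressed TrkB can activate itself as its density rises, so a change in its abundance or location could look like specific activation. Your total TrkB stain and empty-vector wells largely address this, provided you compare cells at similar TrkB levels. An unrelated myc-tagged GPCR at similar expression would show whether an effect is particular to the oxytocin receptor.

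I'd run it essentially as planned. Fix promptly, include phosphatase inhibitors in the washes, and block with BSA. Add a brief BDNF treatment, roughly 50 ng/mL for 10 minutes, as a positive control, and a Trk inhibitor to confirm that the staining depends on the kinase. Image at fixed, unsaturated settings with single-stain controls for bleed-through. Measure background-subtracted pY816 relative to total TrkB in each healthy cell, comparing myc-positive cells with their myc-negative neighbours and with empty-vector wells, and summarise by transfection.

A reproducible rise in myc-positive cells would support the conclusion that oxytocin receptor expression increases TrkB phosphorylation without ligand, although it wouldn't distinguish direct interaction from constitutive downstream signalling. A rise in the neighbours too would suggest a secreted intermediate. No rise, with a good BDNF response, would mean no detectable activation under these conditions.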